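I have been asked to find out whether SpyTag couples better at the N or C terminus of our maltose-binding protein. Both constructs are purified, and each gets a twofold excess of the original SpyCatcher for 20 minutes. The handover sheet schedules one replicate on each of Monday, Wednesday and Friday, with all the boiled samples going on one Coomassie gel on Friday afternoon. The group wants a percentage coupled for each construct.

Monday's tubes would sit for four days with both unreacted partners in them. I can't assume that boiling ends the reaction for good, since conjugate can apparently keep accumulating in SDS buffer, perhaps through SpyCatcher refolding. Older replicates could read high, and reboiling won't break the bond.

So I need three gels. Each day I'll have one ready, add SDS buffer at 20 minutes, heat at 95 °C for five minutes and load straight away. Every gel gets the same unreacted reference for each construct, equally loaded. The coupled fraction is 1 − U/U0, with U the remaining unshifted band and U0 its reference.

Support for this effect is thin, so storage might prove acceptable here. To find out, I'd compare fresh and stored aliquots of one incomplete reaction. I'd also boil the partners separately, mix them, and run that mixture fresh and after storage. Only agreement within replicate variation, with negligible conjugate in the mixture, would justify a single Friday gel.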